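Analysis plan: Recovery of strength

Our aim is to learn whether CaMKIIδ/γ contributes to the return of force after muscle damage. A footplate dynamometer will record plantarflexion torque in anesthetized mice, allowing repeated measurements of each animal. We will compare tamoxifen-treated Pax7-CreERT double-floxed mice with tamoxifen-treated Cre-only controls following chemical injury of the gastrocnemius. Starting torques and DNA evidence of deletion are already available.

Quiescent satellite cells can still contain CaMKII three months after its genes are excised, so torque after an initial injury may reflect repair by cells that still have the enzyme. Using it as the endpoint would bias us toward finding no difference.

Both groups will therefore undergo a preparatory injury and eight weeks of recovery, which should dilute the enzyme and supply fibers with knockout nuclei. Myoblasts from the recovered muscles of additional mice will then be immunoblotted against controls. Persistent signal will halt the work while we check for incomplete recombination and fibroblast contamination. This checkpoint matters because the evidence for persistence is preliminary and the interval has not been optimized.

With depletion established, we will record a new baseline and injure the same gastrocnemius again. The primary outcome will be torque 14 days after this second injury divided by that baseline, compared between genotypes with one value per mouse. We will also report absolute torques to expose weakness carried over from the first round. No effect will be attributed specifically to stem cells, since the fibers will also be mutant.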